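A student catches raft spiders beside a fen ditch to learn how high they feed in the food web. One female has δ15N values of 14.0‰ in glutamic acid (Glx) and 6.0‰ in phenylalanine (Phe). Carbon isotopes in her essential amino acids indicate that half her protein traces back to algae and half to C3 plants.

**1. What is her trophic position (TP)?**

With algal fraction f = 0.5, the producers' Glx−Phe difference is β = 3.4f − 8.4(1 − f) = −2.5‰. Remove her own enrichment of 1.89‰ and count her step as one whole level:

TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64

This gives 2 + 8.61/7.64, or about 3.1.

**2. Why does the textbook calculation, 1 + (8.0 + 2.5)/7.64, give only 2.4?**

It credits one level per 7.64‰, but a spider seems to add just a quarter of that, so roughly 0.75 of a level goes missing. She would look mostly herbivorous. The divisor must nevertheless stay at 7.64, because the insects beneath her enrich normally.

**3. How far should the student trust 3.1?**

It is approximate, because the spider constant has limited support and any spiders she ate are undercounted. He can compare Glx−Phe differences in spiders and the lowest prey of the same energy channel. A gap far below 7.6‰ supports a small spider step.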